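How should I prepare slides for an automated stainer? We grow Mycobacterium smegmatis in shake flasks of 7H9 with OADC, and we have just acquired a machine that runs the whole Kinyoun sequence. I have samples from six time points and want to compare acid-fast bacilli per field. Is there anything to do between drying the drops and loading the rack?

Best answer: Most people just heat-fix, but much of a broth smear then rinses away, even with albumin present. Adding UV-C makes the albumin from your OADC an effective glue.

Heat the dried smears at 65°C for 2 hours, then give them 10 minutes, uncovered and face up, in a crosslinker at about 3.5 mW/cm². At least 4 hours under a closed cabinet's germicidal lamp also works. Then load the rack.

Lamps vary and UV can weaken staining, so first count exposed and paper-shielded duplicates from your machine, including your sparsest time point.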